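Retinal neurons called OFF starburst cells look normal in mice whose Sema6a gene is interrupted by a trapping cassette. Delete the gene outright, and their arbors shrink. The trap probably allows some functional product, perhaps through splicing around the insert, and so hides a real requirement.

The yeast proteasome subunit Rpt2 docks through a three-residue tail. With the last residue removed, the complex still withstands a protein that dissociates weakened proteasomes, possibly because the other two keep some grip. Removing all three reveals the tail's contribution. In each case, an incomplete lesion makes something useful look expendable.

**Worked case**

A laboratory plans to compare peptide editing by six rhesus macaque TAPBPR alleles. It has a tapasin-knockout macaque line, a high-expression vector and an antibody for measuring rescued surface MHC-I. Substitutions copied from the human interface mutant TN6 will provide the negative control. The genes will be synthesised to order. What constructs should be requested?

Here too, a limited alteration is being asked to represent total loss, and high expression will magnify anything it spares. The substitutions match the trap and the clipped tail, while restored MHC-I matches the normal arbor and intact proteasome. The control could read high, and alleles that edit badly could look competent.

Complete removal solved the earlier cases, but removing TAPBPR abolishes all its activities together and cannot single out editing. What helps with the human protein is relocation. Human TN6 fails to bind folded MHC-I yet, with its native transmembrane domain and tail, rescues HLA-A\*02:01, probably by supporting molecules that are still folding. On the HLA-G transmembrane domain, which carries it to the surface, it no longer rescues, though wild type does.

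Whether macaque behaves alike needs checking. Order one reference allele and its TN6 counterpart with each anchor, and compare them with empty vector, measuring total and surface TAPBPR. If the reference chimera rescues and its well-expressed mutant does not, order the rest as chimeras. Otherwise, compare purified ectodomains by fluorescent peptide loading.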